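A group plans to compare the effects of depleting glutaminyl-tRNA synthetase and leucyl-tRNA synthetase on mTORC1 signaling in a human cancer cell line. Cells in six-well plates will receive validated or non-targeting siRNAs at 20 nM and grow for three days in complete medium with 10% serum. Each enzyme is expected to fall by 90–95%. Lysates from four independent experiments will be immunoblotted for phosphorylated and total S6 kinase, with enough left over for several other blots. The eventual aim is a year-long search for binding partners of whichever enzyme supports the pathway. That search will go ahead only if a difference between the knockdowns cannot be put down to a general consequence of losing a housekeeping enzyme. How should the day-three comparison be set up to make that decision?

Say the leucyl enzyme knockdown lowers S6 kinase phosphorylation and the glutaminyl one does not. That would look like a specific signaling role, with one housekeeping enzyme controlling for the other. Validated siRNAs and four experiments make failed depletion or chance less worrying, and complete medium argues against simple starvation.

But equal depletion need not mean equal loss of function. The remaining 5–10% might keep one tRNA pool charged and leave the other short. Uncharged tRNA activates GCN2, leading to eIF2α phosphorylation and ATF4 production, which can inhibit mTORC1 through Sestrin2 and REDD1. Three days allows plenty of time for this, and our non-targeting control cannot exclude it.

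We could also miss a real role. Slower translation spares amino acids and can raise S6 kinase phosphorylation, offsetting a loss of signaling. Total S6 kinase would reveal neither problem. Adding a third synthetase would not settle things alone, since it would have its own unknown spare capacity. We need to measure how much each knockdown disturbs translation, and our spare lysate makes that cheap.

We should therefore keep the day-three comparison, confirming depletion as usual, with two additions. First, we blot the same lysates for phosphorylated and total eIF2α and for ATF4, using a halofuginone-treated well to show that we can detect the response. Second, we give matched wells a brief puromycin pulse and blot for incorporation to compare protein synthesis.

We start the search only if one knockdown reproducibly lowers the phosphorylated-to-total S6 kinase ratio, relative to both the control and the other knockdown, while stress and translation are either undisturbed or comparably affected in the two. If the lower signal comes with greater stress or a different translation rate, we hold off, because a specific role would remain possible but unproven.

We might tentatively expect the leucyl knockdown to have the larger effect, but we can be confident that the S6 kinase blot alone would not justify the year.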